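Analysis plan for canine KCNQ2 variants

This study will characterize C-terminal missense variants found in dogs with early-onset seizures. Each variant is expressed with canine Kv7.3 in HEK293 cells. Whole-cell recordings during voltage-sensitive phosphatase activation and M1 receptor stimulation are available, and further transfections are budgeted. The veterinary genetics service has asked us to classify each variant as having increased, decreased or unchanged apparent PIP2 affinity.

Classification will rest on basal current density and its rescue by the lipid kinase PIP5K. With channel DNA and subunit ratios fixed, we will record at a saturating voltage and compute F = mean pA/pF with PIP5K / mean pA/pF without it. Differences from the canine wild-type heteromer will be bootstrapped, and unresolved comparisons will be treated as ties.

Variants with elevated F, low basal density, normal surface expression and complete rescue will be classed as having decreased apparent affinity, however well they withstand depletion. Increased affinity will require reduced F, healthy basal density and slower decay. Incompletely rescued variants will be listed apart, because conduction, coupling or trafficking may be impaired.

Depletion results alone will determine no classification. A slowly equilibrating variant can resist both phosphatase and receptor stimulation despite an increased PIP2 requirement, and would receive the opposite label. Decay and recovery half-times will therefore be separate kinetic outcomes.

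Support for this discordance comes from very few mutants and may not extend to these variants. Consequential assignments will be verified with excised-patch diC8-PIP2 concentration-response curves.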